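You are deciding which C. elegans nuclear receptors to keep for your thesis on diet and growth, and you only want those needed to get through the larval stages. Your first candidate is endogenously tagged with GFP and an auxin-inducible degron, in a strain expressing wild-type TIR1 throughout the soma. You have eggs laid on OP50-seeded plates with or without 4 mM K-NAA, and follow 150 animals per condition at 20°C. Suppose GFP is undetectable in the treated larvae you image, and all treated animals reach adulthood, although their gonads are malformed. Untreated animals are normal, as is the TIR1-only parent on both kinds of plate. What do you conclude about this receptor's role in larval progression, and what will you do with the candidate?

All 150 treated animals reached adulthood, GFP was undetectable in those imaged, and their gonads were malformed. The easy reading is that the receptor shapes the gonad but is unnecessary for larval progression, so you should drop it.

The controls support part of that. Normal untreated animals argue against serious damage from the tag or from auxin-independent degradation. The normal parent on K-NAA argues against drug toxicity. The gonad defect shows that treatment reduced receptor function, and 150 animals are enough to reveal any common arrest.

Now imagine that someone later deletes the gene and finds arrested larvae. What would you have missed? Most probably, some protein remained. A degron destroys protein while the cell keeps making it, leaving a low steady level. An endogenously expressed transcription factor may be faint to begin with, so a useful fraction could disappear beneath the worm's autofluorescence and still occupy its most important targets.

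Is that plausible enough to affect your decision? I think so, because nothing here connects the microscope's detection limit with the amount a larva needs. The malformed gonads cannot settle it, since gonad development may simply require more receptor than moulting or growth does. Delayed depletion behind the eggshell is a lesser concern, as it would mainly spare the start of the first stage. Protection in the germline is also an unlikely explanation, because larvae can mature without germ cells.

So you have shown that larvae tolerate substantial depletion on OP50 at 20°C. Whether they tolerate absence remains unknown, and counting more treated animals would not tell you.

Keep the candidate provisionally and make a full coding deletion, maintained over a balancer. Follow the homozygotes from hatching on the same diet, and drop it if they reach adulthood on schedule, accepting a small risk of maternal rescue. I am confident about the gonadal role, but consider the larval requirement still open.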